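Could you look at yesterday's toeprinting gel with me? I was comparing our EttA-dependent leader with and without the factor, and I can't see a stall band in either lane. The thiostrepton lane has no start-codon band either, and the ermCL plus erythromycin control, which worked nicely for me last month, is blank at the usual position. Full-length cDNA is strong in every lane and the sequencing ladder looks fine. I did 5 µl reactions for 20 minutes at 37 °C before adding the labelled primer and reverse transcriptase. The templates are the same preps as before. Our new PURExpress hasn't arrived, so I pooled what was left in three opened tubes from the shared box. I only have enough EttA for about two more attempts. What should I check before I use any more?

My best bet is inactive pooled PURExpress. Both drug controls failed, while the full-length cDNA and ladder show that the primer and reverse transcription work. The gel therefore says nothing about EttA yet.

1. Leave EttA out and run ermCL with and without 50 µM erythromycin, plus a thiostrepton lane, using the new kit or a borrowed, proven aliquot. Run the pool alongside if any remains.
2. If only fresh mix works, discard the pool. If both fail, remake the drug stocks and check the extension buffer, since ribosome complexes need roughly 10 mM magnesium.
3. Once the controls work, confirm that your leader gives a thiostrepton toeprint before spending any EttA.
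4. Even then, ribosomes may fall off your leader and leave no stall band. If you can get ATPase-deficient EttA-EQ2, which can trap them, run it at 5 µM beside buffer and active EttA. Trust an internal band only if neutralising the leader's acidic residues removes it.

When the kit arrives, freeze solutions A and B separately in single-use aliquots at −80 °C.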